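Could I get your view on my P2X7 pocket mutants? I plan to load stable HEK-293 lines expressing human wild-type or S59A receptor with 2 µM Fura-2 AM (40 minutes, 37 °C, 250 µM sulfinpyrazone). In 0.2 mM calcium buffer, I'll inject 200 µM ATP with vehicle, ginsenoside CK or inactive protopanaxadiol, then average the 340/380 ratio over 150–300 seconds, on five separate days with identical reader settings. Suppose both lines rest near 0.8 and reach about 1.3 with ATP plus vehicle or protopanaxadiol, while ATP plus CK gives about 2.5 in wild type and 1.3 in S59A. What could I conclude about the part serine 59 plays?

Let me start with the size of the responses. ATP raises the ratio by about 0.5 in both lines. With CK, the rise is about 1.7 in wild type, a bit over three times as large, but it stays at 0.5 in S59A. Protopanaxadiol does nothing, so the wild-type effect isn't something any ginsenoside-like scaffold would produce.

My first question with any mutant that loses an effect is whether it is just a poor receptor, misfolded or scarce at the surface. But yours rests at the same level and answers ATP as well as wild type does. A badly compromised receptor should have shown itself there.

Could the mutant already be at a ceiling, with no room for potentiation? The dye and reader can clearly report 2.5 under these settings, so 1.3 isn't a measurement limit. And 200 µM ATP is submaximal for human P2X7, even in low calcium. For the mutant to be saturated, it would need much greater ATP sensitivity and a lower maximum that happened to land exactly on the wild-type response. That is a lot of coincidence, and I wouldn't build the interpretation around it.

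I would describe the effect in ratio units, since the ratio isn't linear in calcium. I'd also word the mechanism as a functional requirement, because losing either a binding contact or the coupling between binding and gating would give this pattern.

So, if it holds across your five days, you can conclude that serine 59 is required for CK to potentiate human P2X7 under these conditions, while being dispensable for the response to ATP itself. That is good support for its contributing to the proposed CK pocket.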